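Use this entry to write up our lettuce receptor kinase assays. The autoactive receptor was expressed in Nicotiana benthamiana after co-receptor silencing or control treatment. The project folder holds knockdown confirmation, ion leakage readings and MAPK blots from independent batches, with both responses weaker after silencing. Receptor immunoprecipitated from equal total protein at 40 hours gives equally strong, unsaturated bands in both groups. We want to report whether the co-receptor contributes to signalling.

1. Put the receptor blot beside the response data. Knockdown becomes ambiguous when losing a partner also depletes the receptor, as BAK1/SERK3 silencing does to SOBIR1. Here the receptor bands match, so shortage does not explain the weaker responses and the ordinary comparison is valid. No dominant-negative experiment is needed to settle that point.
2. Express ion leakage as a percentage of total conductivity after boiling, and average the discs from each plant. Discs from one plant are not independent replicates.
3. Divide each phospho-MAPK signal by its loading control, so that uneven lanes do not distort the result.
4. Compare silenced and control plants with batch included as a blocking factor, because responsiveness varies between sowings. Give effect sizes with confidence intervals.
5. Show the knockdown confirmation and name any related genes that the silencing fragment could target, since homologues may share the effect.
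6. Report that the silenced co-receptor is needed for full signalling in this assay. Leave direct phosphorylation and the order of events open, as these readouts address neither.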